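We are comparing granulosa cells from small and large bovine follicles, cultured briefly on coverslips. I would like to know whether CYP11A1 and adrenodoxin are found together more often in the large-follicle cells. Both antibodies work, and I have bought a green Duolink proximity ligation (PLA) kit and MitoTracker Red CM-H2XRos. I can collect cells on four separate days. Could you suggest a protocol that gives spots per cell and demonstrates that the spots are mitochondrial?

The usual approach is to load MitoTracker and read number and position from the same cells, but the dye can reduce how many PLA spots you detect. Your two populations may also differ in membrane potential, and hence dye uptake, so treating them alike may not even out the loss. The most important precaution is to count cells that have never seen the dye.

1. On each collection day, plate a counting set and a localization set from both follicle classes.
2. Add dye-free negative controls. Omit primary antibody and, if feasible, include cells lacking one target.
3. Incubate only the live localization set with 500 nM MitoTracker for 30 minutes.
4. Fix everything in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry both sets together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.
5. Image the counting set through the full cell depth and make maximum projections. Choose one threshold using the negative controls, then divide total spots by nuclei.
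6. Examine the localization set one optical plane at a time, because projection can make separate objects appear to overlap. Expect sparser spots, and exclude them from your counts.
7. Measure mitochondrial volume per cell in that stained set. If potential differs between classes, use mitochondrial area from immunofluorescence on extra coverslips. Should content differ, also report mean dye-free spots per cell divided by mean content per cell.

Support for this interference is limited to the 500 nM loading with green detection, and its size and mechanism are unknown. If you later need both readouts from one cell, first image stained and unstained coverslips identically for each class. Calculate the loss as 1 − (stained spots per cell/unstained spots per cell). Combine readouts only if it is similar in both classes and small beside the biological difference.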